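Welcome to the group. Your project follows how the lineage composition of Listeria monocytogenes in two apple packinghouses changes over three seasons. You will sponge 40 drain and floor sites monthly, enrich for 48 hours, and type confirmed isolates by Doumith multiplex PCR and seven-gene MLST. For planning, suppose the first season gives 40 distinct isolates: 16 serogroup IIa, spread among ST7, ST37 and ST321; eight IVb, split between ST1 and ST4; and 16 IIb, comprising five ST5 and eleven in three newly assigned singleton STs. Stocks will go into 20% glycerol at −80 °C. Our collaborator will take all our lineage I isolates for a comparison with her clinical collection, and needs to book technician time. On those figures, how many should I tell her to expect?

The usual conversion puts serogroups IIb and IVb in lineage I and IIa in lineage II, which would give 24 isolates. However, the Doumith assay scores a few marker genes and is only a proxy for ancestry, so that total needs comparing with the sequence types.

ST7, ST37 and ST321 are established lineage II types, which excludes the 16 IIa isolates. A IVb profile can occasionally occur outside lineage I, but ST1 and ST4 are classic lineage I clones, so those eight are secure. So are the five ST5 isolates, making 13. Enrichment may favour some lineages, but that affects how well the collection represents the drains, not the identity of isolates already in hand.

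The other eleven rest on the IIb profile alone, which depends on a single marker, ORF2819, beyond the genus control. Such markers can cross lineage boundaries. A new ST could simply be a variant of a familiar clone, but these are singletons, with no close known relative. Lineage I is comparatively uniform and heavily sampled, whereas lineages III and IV are diverse, poorly sampled and could plausibly arrive with orchard soil. Three new singletons therefore raise a real risk that the PCR is mislabelling a divergent population. They may well be lineage I, but they represent only three genotypes, so each wrong assignment could remove several isolates.

Settling this needs no bench work. Before the booking is finalised, the seven concatenated MLST sequences of each new ST should be placed in a tree with references from all four lineages.

The collaborator should be told to expect 13 definite isolates, with up to eleven more if that tree places them in lineage I. Confidence in the 13 is high, while 24 is a ceiling that the typing results do not yet establish.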